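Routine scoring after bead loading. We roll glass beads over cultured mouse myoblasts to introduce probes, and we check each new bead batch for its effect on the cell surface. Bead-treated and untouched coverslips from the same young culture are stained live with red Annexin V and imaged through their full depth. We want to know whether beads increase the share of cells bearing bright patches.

The natural first choice, counting every patch-bearing cell, is correct here. Excluding patches on Calcofluor-stained rings is necessary in budding yeast, whose bud scars expose phosphatidylserine without wounding. Myoblasts have no such scars.

1. Apply one threshold to all coverslips, so that scores are comparable.
2. List ruptured or evenly stained cells separately, because they may be dying.
3. Take 100 × (cells with any patch) / (cells scored), because no location needs excluding.
4. Compare with untouched coverslips, which supply the background, and report any rise as increased phosphatidylserine exposure.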